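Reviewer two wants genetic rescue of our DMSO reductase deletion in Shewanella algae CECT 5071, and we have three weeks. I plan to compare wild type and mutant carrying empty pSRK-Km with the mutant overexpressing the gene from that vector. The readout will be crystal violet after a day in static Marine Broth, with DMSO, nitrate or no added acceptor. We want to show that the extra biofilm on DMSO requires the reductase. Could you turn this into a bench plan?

Most people would run those three strains and dissolve each well straight after staining. In your system, however, the empty vector raises baseline biofilm enough to hide the roughly twofold DMSO response, so wild type and mutant look alike. Totals still detect the larger nitrate response and the increase in an overexpressing strain, which makes the plate look deceptively sound.

1. Add plasmid-free wild type and mutant, grown without the plasmid's antibiotic or inducer. This is the most important change, because it reveals the response whatever causes the masking.
2. Set up all five strains in replicate 200 µl Marine Broth cultures in 96-well strip plates. Give each strain no acceptor, 35 mM DMSO or 35 mM sodium nitrate.
3. Incubate without shaking at 30 °C for 24 h.
4. Remove the cultures, rinse, stain adherent cells with 0.2% (w/v) crystal violet and wash away excess dye.
5. Photograph bottoms and rings separately. By eye, DMSO-induced biofilm lies on the bottom, while plasmid carriers form a heavy ring at the air–liquid interface. The pictures show location but give no effect size.
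6. Dissolve the dye in 30% (v/v) acetic acid and read OD590. For each strain, divide the blank-corrected mean with acceptor by the mean without it.
7. Compare the two pairs. Expect a genotype difference on DMSO without plasmid, and little or none in the empty-vector totals. The ring probably swamps the bottom signal by adding a large background.

The plasmid-free pair does not repair the rescue comparison. For that, if the vector strains still differ on the bottom, first try extracting the bottom separately, which is an untested approach. If that difference fades too, test the antibiotic and inducer or change the complementation system.

Put all five strains on next week's plate, and base the deletion phenotype in your reply on the plasmid-free pair.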